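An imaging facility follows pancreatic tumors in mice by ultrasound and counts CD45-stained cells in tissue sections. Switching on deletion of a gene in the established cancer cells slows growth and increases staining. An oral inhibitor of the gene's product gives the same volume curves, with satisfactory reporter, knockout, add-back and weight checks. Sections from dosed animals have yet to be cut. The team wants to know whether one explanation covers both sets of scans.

Start with a simple model, log V(t) = log V(0) + (g − k)t, where k is killing by adaptive immunity and g is net growth from everything else. For equal starting sizes, the ratio R of intervention volume to control volume satisfies

log R = (Δg − Δk)t.

Scans reveal only this difference. Deletion may raise k. A drug, which also reaches leukocytes, may lower g, even reduce k, and produce an identical R. Target controls and body weight cannot separate the terms.

Rag2-deficient hosts set k to zero, leaving log R = Δg × t. Therefore, calculate R from mean volumes for each intervention in normal and deficient hosts, and test the intervention-by-host interaction on log volumes. An adaptive mechanism sends R toward 1, while an independent one leaves it low.

Volume also leaves leukocyte numbers undetermined, so count cells per section area near day five and confirm per milligram by cytometry. The signs can oppose each other, as with Ago2 deletion and acriflavine, which can halve counts. Equivalence requires agreement on both tests. Support for such reversals is limited and inconsistent across labs, so measure both here.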